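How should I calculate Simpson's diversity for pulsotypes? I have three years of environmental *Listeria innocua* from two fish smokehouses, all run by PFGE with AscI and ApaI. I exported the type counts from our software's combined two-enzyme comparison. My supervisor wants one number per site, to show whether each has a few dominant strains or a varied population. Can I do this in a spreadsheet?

Yes. Use D = 1 − Σn(n − 1)/[N(N − 1)], where n is the count of each type and N is the site total. But first compare N with your number of confirmed isolates.

A combined comparison may omit anything without ApaI bands. In *L. innocua*, entire clones can lack a usable ApaI profile despite good AscI patterns. Lose a dominant clone that way and a heavily colonised smokehouse looks misleadingly diverse.

If isolates are missing, rebuild the counts:

1. Group all acceptable AscI patterns.
2. Redo failed ApaI digests once from new plugs, including a control known to cut with ApaI.
3. Where the control works and the plug cuts with AscI but again fails with ApaI, count the isolate under its AscI pattern plus "ApaI non-typeable". Keep untested isolates distinct.
4. Sequence representatives of those groups, because a single enzyme can lump different strains together.

Then calculate D. The evidence for this behaviour comes from few plants, so report your own failure rate for each site beside the index.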